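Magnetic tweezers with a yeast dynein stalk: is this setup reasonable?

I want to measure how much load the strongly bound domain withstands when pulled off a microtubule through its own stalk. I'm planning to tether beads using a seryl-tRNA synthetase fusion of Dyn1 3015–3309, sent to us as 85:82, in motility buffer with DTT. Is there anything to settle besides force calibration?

Yes, change the construct and the buffer. Despite its name, 3015–3309 has the weak 89:82 stalk register. Removing four residues gives the true 85:82 fragment, 3019–3309, but only partly strengthens binding. Full strong binding takes a K3077C/A3250C disulfide, which roughly doubles detachment force, although your absolute forces will depend on loading conditions. The usual tight binder, 3097–3220 grafted onto the synthetase's own coiled coil, lacks the stalk you want to pull through. Use cross-linked 3019–3309, and drop DTT and beta-mercaptoethanol so the bond survives.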